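A toxicologist filming airway cilia would naturally assume that a good beat frequency and a substantial moving area mean living tissue. Yet both can persist at largely lethal doses. Each comes from pixel flicker, possibly supplied by debris.

My herpes simplex reading is similar. Inhibiting or deleting the viral polymerase prevents a rise in host transfer RNA, although genome replication isn't required. Possibly both simply leave too little viral RNA. In either case, one flaw could fool two tests.

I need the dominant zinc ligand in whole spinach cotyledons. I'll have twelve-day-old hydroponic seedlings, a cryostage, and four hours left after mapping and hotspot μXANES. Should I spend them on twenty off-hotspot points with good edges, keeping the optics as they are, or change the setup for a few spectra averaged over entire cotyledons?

Asking for good edges selects my comparison points much as I selected the hotspots. They would be my second video readout, or my second polymerase block, liable to agree through a shared limitation. I'd leave out dilute tissue and probably overstate histidine. That direction is specific to spinach, where hotspots can be histidine-like and bulk tissue malate-like, although preparation may explain some of the gap.

So I'll change the setup. Twenty clean points could all be moderately enriched, and their matching the hotspots would tell me nothing about the dilute pool. I need hotspots versus bulk. I'll keep matched cotyledons frozen and intact, so that zinc can't mix with vacuolar acids, fit both kinds of spectra with one calibration and set of standards, and take the dominant ligand from the bulk.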